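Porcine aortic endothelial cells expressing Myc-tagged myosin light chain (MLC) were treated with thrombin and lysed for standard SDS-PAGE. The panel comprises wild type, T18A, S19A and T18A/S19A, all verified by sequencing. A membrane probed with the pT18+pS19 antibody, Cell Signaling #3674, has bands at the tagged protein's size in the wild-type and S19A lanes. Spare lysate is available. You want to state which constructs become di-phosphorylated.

Count the phosphates on a Phos-tag gel before calling either band di-phosphorylated. Standard SDS-PAGE puts all the forms at one position, leaving you dependent on the antibody's label.

**Likely cause:** On blots, #3674 also recognizes S19A phosphorylated at T18 alone. Rho-kinase and other kinases can modify T18 without S19. Bands in wild type and S19A, with none in T18A or T18A/S19A, are therefore expected.

**Remedy:**

1. Assemble unstimulated and stimulated lysates for all four constructs. About three minutes of thrombin captures peak di-phosphorylation. Include vector-only cells to identify endogenous MLC.
2. Run the samples on 10% gels cast with 30 μM Phos-tag and 60 μM MnCl2, alongside conventional gels.
3. Wash the Phos-tag gels in transfer buffer containing 2 mM EDTA for 30 minutes, then in plain transfer buffer for 15 minutes, and transfer.
4. Probe separate membranes for total MLC, pS19 and pT18+pS19. Use Myc-tagged wild type on the total-MLC membrane as your ladder. Its bottom, middle and top bands hold zero, one and two phosphates.
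5. Check that #3674 marks the top position in wild type and the middle position in S19A. The pS19 antibody should detect wild type and T18A, and neither phospho antibody should detect the double mutant. If so, report di-phosphorylation for wild type only.
6. Calculate each form's share from the total-MLC membrane by dividing its density by the sum of all three. Avoid using endogenous MLC as a standard, because overexpression can lower it.

**Misleading checks:** In native lysate, #3674 detects only the di-phosphorylated band, and by immunofluorescence it barely stains S19A cells. Neither observation validates your mutant blot. Test each mutant in each assay.

**Limits:** The evidence covers one antibody in this cell type and does not predict band intensity. Repeat the panel when changing antibody or stimulus, since poor T18 phosphorylation may leave S19A faint or blank.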